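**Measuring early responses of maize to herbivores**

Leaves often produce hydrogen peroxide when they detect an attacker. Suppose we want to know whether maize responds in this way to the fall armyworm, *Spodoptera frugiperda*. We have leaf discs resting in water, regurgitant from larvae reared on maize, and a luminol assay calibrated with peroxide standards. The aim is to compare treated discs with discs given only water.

Most people would first add crude regurgitant and, if nothing happened, boil or dilute it. Yet caterpillar secretions can suppress luminol's light. Those of *Mythimna loreyi* do so even at 1:500 and can conceal the entire burst of rice leaf strips. Small molecules appear responsible, so boiling is unlikely to help, and dilution also weakens the stimulus.

Use dialysis instead. Spin out debris and dialyze the unheated liquid in 3.5 kDa cut-off tubing, for example overnight against several changes of cold water. Apply the retained fraction at about 1:100, allowing for swelling. Read treated and control discs beforehand and at one, three and five hours, subtracting the starting values.

These conditions come from one insect on rice, so check them for maize and fall armyworm. Without tissue, add 2 µM H2O2 to water and to each preparation, crude and dialyzed, at working strength. Divide each preparation's gain in light by the gain in water. A ratio well below one indicates suppression. Because small elicitors may escape during dialysis, conclusions apply to the larger molecules.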